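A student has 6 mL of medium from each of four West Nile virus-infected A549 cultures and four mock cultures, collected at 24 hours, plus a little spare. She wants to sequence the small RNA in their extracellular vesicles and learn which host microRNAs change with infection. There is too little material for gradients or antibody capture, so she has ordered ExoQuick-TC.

Start from what the cells release. Mock cells shed vesicles, while infected cells shed vesicles and virions. Polymer precipitation collects both particles, as does ultracentrifugation. Infected pellets alone therefore gain viral genomes and possibly virion-associated host RNA. Deleting viral reads neither restores sequencing depth nor identifies that host RNA.

The extra RNA must go before extraction, but RNase cannot enter intact virions. We need something that opens virions while sparing vesicles, and moderate heat does this because flavivirus particles are the more heat-sensitive of the two. Heat alone ends detectable infectivity yet leaves traces of viral RNA, so **the RNase must already be present when the virions open**.

The procedure follows from this.

1. Clarify the medium at 5,000 × g for 1 hour at 4°C.
2. Add RNase A to 1 U/mL. Omit detergent, which would open vesicles too.
3. Heat at 56°C for 1 hour.
4. Remove denatured serum protein at 3,000 × g for 15 minutes at 4°C.
5. Precipitate the supernatant with ExoQuick-TC as directed.
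6. Drain the pellet thoroughly and lyse it directly in strong denaturant, so leftover RNase cannot attack the cargo.

Treat the mocks identically, or processing effects will look like infection effects.

First, pilot untreated, heated, and heated-plus-RNase aliquots of spare medium. Test their pellets by plaque assay and viral RT-PCR. Both tests should be positive without treatment and negative after full treatment. Keep normal containment until inactivation is confirmed. Check vesicle survival by electron microscopy for intact particles of about 100 nm, blots for CD9, CD63 and Hsp70, and an RNA-selective dye.

Evidence for cargo preservation is only qualitative, so also compare several host RNAs by RT-qPCR in treated and untreated mock preparations. Some decline may reflect digestion of external RNA. Report the product as mixed vesicles rather than pure exosomes.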